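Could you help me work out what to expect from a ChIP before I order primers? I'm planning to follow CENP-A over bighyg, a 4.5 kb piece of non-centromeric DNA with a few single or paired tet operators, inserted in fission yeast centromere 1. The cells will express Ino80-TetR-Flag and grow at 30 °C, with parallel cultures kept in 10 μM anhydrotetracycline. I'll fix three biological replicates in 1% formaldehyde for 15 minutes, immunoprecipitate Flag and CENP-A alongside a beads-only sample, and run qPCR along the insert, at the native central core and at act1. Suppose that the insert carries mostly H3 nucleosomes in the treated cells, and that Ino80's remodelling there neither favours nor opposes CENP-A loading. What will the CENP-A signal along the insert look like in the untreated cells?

I start with what the qPCR measures, which is insert DNA recovered with the CENP-A antibody. That includes DNA wrapped around CENP-A, but also DNA attached to it through a long fragment or a crosslink. If Ino80 has no effect on loading, recruiting it in the untreated cells should leave the insert mostly H3, so I need to ask whether anything else would raise the signal.

Could tethered Ino80 touch the neighbouring CENP-A chromatin and become crosslinked to it? That would bring down operator DNA only without anhydrotetracycline, and beads alone wouldn't reveal it. To resemble real assembly, though, this indirect recovery would have to approach that of DNA wrapped directly around CENP-A. With only a few operators, transient contacts and several inefficient crosslinks needed, I'd expect small local bumps at most. Those sparse sites are also unlikely to disturb chromatin as a long repressor array might, although they could displace an occasional nucleosome.

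Then I think about shearing. Fragments spanning the junctions will carry real centromeric CENP-A into the insert's end amplicons. With fragments of roughly 200–500 bp, that can't account for signal in the middle of 4.5 kb, and it should affect both cultures equally.

So I expect the untreated CENP-A profile to look essentially like the treated one: low across the interior, well below the native central core, perhaps somewhat above act1 and beads, and possibly rising towards the junctions. Flag should be what changes, with peaks at the operators that fall with anhydrotetracycline. I'd order insert-specific primers beside the operators, between them and near each end, keeping the main interior pairs at least about 1 kb from the junctions, and compare them both as percent input and relative to the central core.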